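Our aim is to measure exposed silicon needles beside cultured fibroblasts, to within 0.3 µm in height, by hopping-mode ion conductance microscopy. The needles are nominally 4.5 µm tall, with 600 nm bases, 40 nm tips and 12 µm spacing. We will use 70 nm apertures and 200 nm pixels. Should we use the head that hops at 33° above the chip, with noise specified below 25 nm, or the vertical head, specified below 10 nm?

Most people would worry about the noisier head, but 25 nm is less than a tenth of your tolerance.

What matters more is that your targets offer almost no surface facing upward. When a measurement depends on a surface blocking current, one lying nearly parallel to the probe may never trigger it, probably because the current still has an open path. The result can be a clean image with the object missing.

Here the walls lean only about 3.6° from vertical, and the tips are a fifth of a pixel wide. Expect the vertical head to pass most exposed needles and stop near the chip. Needles beneath cells may still show as tall peaks, probably because membrane widens them, which could persuade you that the scan works and that the exposed ones have been lost.

Choose the 33° head. Whether a sharp needle is detected depends on its orientation to the pipette, and a vertical scan can miss its entire height. Allow hops of more than 8.3 µm, with extra clearance over cells. Each needle will hide about 7 µm of the surface behind it, so rotate the chip if you need that region. Correct the slope and rotate the data into substrate coordinates before measuring. Since experience with this is limited, compare a cell-free array with electron micrographs to see whether you meet your 0.3 µm tolerance.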